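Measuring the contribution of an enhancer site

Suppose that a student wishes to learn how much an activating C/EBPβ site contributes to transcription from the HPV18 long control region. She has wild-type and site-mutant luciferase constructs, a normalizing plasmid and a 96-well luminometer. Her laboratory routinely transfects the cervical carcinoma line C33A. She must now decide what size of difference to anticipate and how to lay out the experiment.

It is tempting to assume a twofold effect and calculate replicates. A mutation, however, can remove only the activation that the cell provides. In C33A this mutant should behave much like wild type, whereas a decrease of about fourfold is reasonable in HeLa and 2.5- to 4-fold in primary keratinocytes. C33A is deficient in BRM and BRG1, the SWI/SNF ATPases that help C/EBPβ activate transcription. The first two steps therefore matter most.

1. Select the host. Assess BRM and BRG1 by immunoblot or expression data, and compare the activating C/EBPβ isoform LAP with the inhibitory isoform LIP. More LAP relative to LIP may mean a larger effect.

2. Pilot both constructs in HeLa and the intended line together, including keratinocytes where possible. Measure the site's contribution in cells that respond.

3. Include a known activating-site mutant as the positive control. Stimulation by excess LAP is insufficient, because it occurs even in C33A and may be indirect. A functioning repressive site likewise says nothing about activation.

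4. Titrate each reporter from 25 to 200 ng per well with the normalizer fixed. Within each cell type, divide the area under the mutant's normalized curve by that of wild type.

5. Calculate replication for each host as n ≈ 8(s/d)² + 2 independent experiments, where s is the pilot standard deviation of log2(mutant/wild type) and d is the log2 effect sought. This gives 80% power at two-sided 5%. To claim no effect, set an equivalence margin beforehand and require the 90% confidence interval to lie within it.

6. Follow up a null result. If the mutation abolishes binding in vitro and the same plasmids differ in responsive cells, the site's function depends on cell type.

These expectations rest on limited transient reporter evidence for HPV18 and HPV33, and findings elsewhere are mixed, so verify them in your pilot. Establishing SWI/SNF deficiency as the cause would require restoring BRM or BRG1.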